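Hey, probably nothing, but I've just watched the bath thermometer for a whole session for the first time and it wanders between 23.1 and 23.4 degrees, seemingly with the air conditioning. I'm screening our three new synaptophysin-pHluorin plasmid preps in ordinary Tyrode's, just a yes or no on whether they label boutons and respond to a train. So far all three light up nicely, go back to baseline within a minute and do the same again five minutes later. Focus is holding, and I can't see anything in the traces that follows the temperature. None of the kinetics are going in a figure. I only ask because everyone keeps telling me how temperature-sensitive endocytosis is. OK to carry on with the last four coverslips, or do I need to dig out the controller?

Yes, carry on with the last four coverslips and leave the controller where it is. Endocytosis is temperature-sensitive, but people are warning you about differences of several degrees, such as room temperature versus 37°C. A wander of 0.3°C changes the rate by only a few percent, which can't affect a yes or no screen.

Labelled boutons, repeatable responses, full recovery and steady focus are just what you want from these preps. Note the bath temperature in your notebook, and save the controller for when you want to compare kinetics or work at physiological temperature.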